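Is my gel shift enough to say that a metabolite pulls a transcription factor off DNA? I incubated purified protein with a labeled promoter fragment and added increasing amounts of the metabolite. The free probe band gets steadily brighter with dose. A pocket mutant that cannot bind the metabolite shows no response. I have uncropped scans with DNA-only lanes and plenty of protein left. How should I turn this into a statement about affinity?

First find out where the extra probe came from. A metabolite that stops protein and DNA from precipitating together also brightens the free band, even if affinity barely changes. Your mutant cannot exclude this, because both effects require metabolite binding.

Assuming equal probe input, measure free probe, discrete complex, well signal and smear separately. Divide each by the total in the DNA-only lane, and subtract their sum from 1 to get the missing fraction. Normalizing each lane to itself would hide lost precipitate.

If complex falls as free probe rises, release is plausible. If complex holds steady while well or missing signal falls, suspect solubilization. Check by titrating protein against unrelated DNA of similar length, and by comparing reaction signal before and after centrifugation.

Then measure affinity in cleared solution, for example by microscale thermophoresis. Run full titrations without metabolite, with saturating metabolite and with a nonbinding analogue. If clearing removes much material, your nominal concentrations are wrong, so use less protein or adjust the buffer. Claim weaker binding only if the rise in Kd clearly exceeds replicate uncertainty and the analogue's effect.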